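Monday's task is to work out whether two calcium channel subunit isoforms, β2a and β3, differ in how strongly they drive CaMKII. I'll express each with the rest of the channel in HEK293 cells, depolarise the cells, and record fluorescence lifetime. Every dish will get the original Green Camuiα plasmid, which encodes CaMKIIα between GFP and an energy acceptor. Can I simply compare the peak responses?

I would stop to size the sensor if I were changing its kinase isoform, because Green Camuiβ gives plenty of undersized species in cleared HEK293 lysate. But my β isoforms belong to the channel. The reporter is the same unmodified α sensor throughout, and it assembles normally in that lysate, so it needs no new sizing.

I'll apply identical voltage steps, alternate the groups within each session, and subtract each cell's resting lifetime. Then I'll compare the peak changes across independent transfections, as planned.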